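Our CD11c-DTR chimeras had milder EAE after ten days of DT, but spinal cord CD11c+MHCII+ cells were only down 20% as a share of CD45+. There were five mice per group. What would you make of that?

That 20% may considerably understate the depletion. Milder EAE means fewer infiltrating leukocytes, so your denominator has probably shrunk too. If total CD45+ cells halved, for example, your result would represent a 60% fall in number. Recalculate as cells per cord if you have bead or total cell counts.

The gate also includes activated microglia, which remain largely host-derived and toxin-resistant in these chimeras, and monocyte-derived cells that are quickly replaced. Try separating CD45-intermediate from CD45-high cells in your existing files, bearing in mind that they overlap during inflammation.

Next time, add counting beads, congenic markers, CD11b, CD44, Ly6C, CD64 and CD26, and harvest cord and spleen 24 hours after the last dose. Surviving host DCs suggest incomplete chimerism, while plentiful donor DCs in the spleen call for fresh toxin and a review of dosing. An extra harvest before disease scores diverge would help separate depletion from the consequences of milder disease.

With five per group, a 20% difference could be noise, and the clinical effect is promising but preliminary. I would repeat with roughly ten to twelve per group, scored blind, including DT-treated wild-type marrow chimeras. Even then, describe it as an effect of depleting CD11c-expressing cells, since some activated T cells and plasmablasts are also sensitive.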